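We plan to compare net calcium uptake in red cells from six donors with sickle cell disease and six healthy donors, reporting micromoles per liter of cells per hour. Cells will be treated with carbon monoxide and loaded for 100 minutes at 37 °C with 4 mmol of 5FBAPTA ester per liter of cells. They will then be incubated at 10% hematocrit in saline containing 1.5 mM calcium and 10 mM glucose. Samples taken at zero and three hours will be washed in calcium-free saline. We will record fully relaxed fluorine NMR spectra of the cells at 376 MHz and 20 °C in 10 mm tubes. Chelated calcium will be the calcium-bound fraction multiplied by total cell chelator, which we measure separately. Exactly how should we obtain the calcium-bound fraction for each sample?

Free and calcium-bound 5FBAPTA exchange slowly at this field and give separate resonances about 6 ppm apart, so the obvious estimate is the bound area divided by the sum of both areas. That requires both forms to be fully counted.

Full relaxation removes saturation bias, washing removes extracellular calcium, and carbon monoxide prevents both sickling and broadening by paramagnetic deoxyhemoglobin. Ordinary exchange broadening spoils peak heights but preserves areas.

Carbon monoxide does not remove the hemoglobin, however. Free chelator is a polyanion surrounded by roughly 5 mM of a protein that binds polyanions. The calcium complex could associate with protein too, so which form goes missing? Losing free signal would raise the apparent fraction, while losing bound signal would lower it. Charge alone cannot settle this. What it took an experiment to show is that a calcium-carrying form, probably attached to hemoglobin, can broaden beyond detection at 20 °C. Ignoring it can cost around a third of the uptake.

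I would change the measurement so that you can see it. After the calcium-free wash, freeze and thaw each sample, then acquire relaxed spectra of the lysate at 37 °C. Integrate the free peak, the usual complex about 5.8 ppm away, and the broad signal at 7 to 7.5 ppm. Count both shifted signals as calcium-bound and divide their combined area by the whole. Net uptake is the three-hour change in that fraction times total chelator, divided by three.

Before using donor samples, run one calcium-rich lysate at 20 and 37 °C, which should reveal whether the extra signal appears on warming. I expect fractions above the two-peak estimate, although the evidence is sparse and I cannot say whether the gap will be the same in sickle cells.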